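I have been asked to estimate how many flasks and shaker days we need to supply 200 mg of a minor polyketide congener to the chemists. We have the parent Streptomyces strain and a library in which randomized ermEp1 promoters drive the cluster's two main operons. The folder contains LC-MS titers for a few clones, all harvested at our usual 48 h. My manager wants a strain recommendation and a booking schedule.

Each titer is what accumulated, less what was lost, between the start of production and harvest. Our harvest time was chosen for the parent. Although ermEp1 derivatives are called constitutive, they can move onset from around 12 h to around 24 h and prolong production by days. Scaling these numbers could make me book too many flasks of the wrong strain.

First I need candidates. I will confirm that both promoters were randomized together with their −10 and −35 boxes intact, and that the host tolerates the product. Then I will screen about a hundred clones near 90 h, expecting many blanks.

The schedule depends mostly on the next step. I will sample the parent and finalists in triplicate every 12 h for at least 96 h, with extra points between 12 and 30 h, recording dry biomass and every congener. Onset lies between the last negative and first positive samples. Anything still climbing stays on the shaker until it plateaus, and each strain gets its own harvest time.

Alongside, I will run reporter fusions of each native and synthetic promoter in our host and medium. At the same sampling times, I will calculate (sample activity − promoterless activity) / dry biomass and check cluster RNA. The evidence for the delay is narrow, and late transcription is only its likely cause, so I cannot simply add half a day to the booking.

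I will choose on the requested congener, since two strong promoters can enrich a rare form while lowering total output. Single replacements will show whether the pairing matters.

Finally, the volume in liters is 200 mg divided by the product of that congener's harvest titer in mg/L and our fractional recovery. Dividing by working volume gives the flask count, and the chosen strain's harvest time plus turnaround gives the days per batch.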